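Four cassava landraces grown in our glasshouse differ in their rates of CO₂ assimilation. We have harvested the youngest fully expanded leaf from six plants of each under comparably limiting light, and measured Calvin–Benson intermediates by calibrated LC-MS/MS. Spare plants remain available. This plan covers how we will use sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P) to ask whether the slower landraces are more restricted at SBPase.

A ranking on total SBP:S7P could overstate the restriction roughly twofold and misorder the landraces. Around half of cassava's apparent SBP can remain unlabelled in ¹³CO₂, reflecting an inactive pool or a lookalike compound that calibration cannot expose. Whether landraces differ in this is untested.

We will therefore label each landrace with humidified, ambient-concentration ¹³CO₂ under harvest light and temperature. Unshaded leaves will be freeze-clamped between ten seconds and one hour, alongside unlabelled controls. After correcting isotopologues for natural abundance, we will compare plateaus across intermediates. Poor labelling throughout will prompt checks of gas supply and photosynthesis.

Where SBP labels like its neighbours, totals will stand. Otherwise, each active fraction will be f ≈ 1 − m₀, with m₀ the wholly unlabelled share at the plateau. We will present both the total ratio and (SBP × f_SBP)/(S7P × f_S7P), which assumes that only the active pool labels, and does so completely.

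Profile differences must survive dropping SBP. Any remaining ratio difference will suggest altered enzyme balance, without establishing flux control.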